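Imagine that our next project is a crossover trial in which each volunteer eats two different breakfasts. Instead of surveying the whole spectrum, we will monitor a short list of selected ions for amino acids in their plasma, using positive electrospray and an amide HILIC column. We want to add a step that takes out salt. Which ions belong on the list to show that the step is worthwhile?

Most people would pick an amino acid's sodium adduct and wait for it to fall. That can make you throw away a good cleanup. In human plasma on this column, cation exchange shrinks the sodium cluster more than tenfold, yet most amino acids eluting after sodium give larger [M+2Na−H]⁺ peaks, probably because suppression eases.

So put the cluster ion, m/z 226.95, on your list, and let it report sodium removal. Then monitor each target's [M+H]⁺ and [M+2Na−H]⁺, comparing their absolute areas separately. When your targets gain, use the cleanup for both breakfasts, even as those adducts climb.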